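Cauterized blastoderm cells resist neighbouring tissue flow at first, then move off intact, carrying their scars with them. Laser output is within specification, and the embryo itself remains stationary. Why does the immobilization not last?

Most likely you are focusing slightly too deep, cauterizing the cells without welding them firmly to the vitelline membrane. A scar only shows that tissue was damaged, while lasting immobilization needs a bond to that stationary shell. Brief resistance followed by intact cells moving away suggests a weak bond that peels off as the pull increases.

The causes worth checking, in order, are these:

- The focus is too deep. In the early fly embryo, an anchor made at the interface can hold throughout mesoderm invagination, while one just 2 to 5 µm deeper resists and then detaches, presumably because most of the dose lands inside the cells. Locate the membrane by its autofluorescence, aim where the apices touch it, and follow the curvature. Check the offset between the infrared focus and the imaging plane too.
- The bonded area is too small. Normal laser output does not guarantee enough intensity at the focus, since clipping, aberration or pulse broadening can reduce it. Measure power after the objective, treat the nearest surface, and space spots about 3 µm apart. Then increase dwell time in roughly 25% steps, stopping short of persistent bubbles or leakage.
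- The cells are not touching the membrane. A weld cannot bridge much perivitelline fluid, so choose a closely apposed region in late cellularization, before movement begins. Very gentle compression can help if your mount allows it, with controls mounted the same way.

The quickest check is a z stack through a fresh scar, viewed from the side. A scar below the apical surface indicates a focus error, a gap above the cells indicates poor contact, and a correctly placed scar that later slips suggests too little dose or area.

The depth tolerance may differ with your optics, so for the next session, make short test lines on spare embryos at 2 µm depth intervals across the interface, keeping power constant. Choose the depth that holds through 20 to 30 minutes of tissue flow, and only then adjust the dose. Judge this with a kymograph, since a bright scar can still be unattached. If a well placed line keeps releasing, add a second row about 5 µm away to share the load.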